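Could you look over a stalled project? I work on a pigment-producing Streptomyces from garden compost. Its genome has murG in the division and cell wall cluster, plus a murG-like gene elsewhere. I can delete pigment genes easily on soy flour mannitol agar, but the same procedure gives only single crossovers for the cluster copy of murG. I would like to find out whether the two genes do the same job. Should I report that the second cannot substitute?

Not yet. In the related Kitasatospora viridifaciens, routine agar can fail to yield murG deletions despite a working backup enzyme. They can be recovered on high-sucrose L-phase medium (LPMA), and afterwards they grow normally on routine agar. Whether your isolate behaves this way is unknown, so test it directly.

1. Mate as usual, then split the cells between your standard agar and LPMA, which contains 20% sucrose. Select for the cassette and counterselect the donor on both. Include a pigment gene deletion to check delivery.
2. Incubate at 30°C for up to two weeks.
3. Keep the LPMA series on LPMA throughout restreaking and screening for backbone loss. This matters most, because the second crossover removes the gene.
4. Use sensitive PCR specific to the cluster copy to exclude surviving intact chromosomes.
5. Transfer confirmed mutants promptly to standard agar, limiting selection for wall-free variants, and look for hyphae.

Walled growth of independent mutants would support substitution, although suppressors remain possible. Sucrose will not give you walled mutants if the second enzyme cannot do the job.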